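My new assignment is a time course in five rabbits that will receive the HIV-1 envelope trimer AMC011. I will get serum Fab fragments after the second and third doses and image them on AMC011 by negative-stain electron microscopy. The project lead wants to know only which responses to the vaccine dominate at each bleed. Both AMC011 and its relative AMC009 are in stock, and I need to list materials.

I should settle first whether any conclusion will depend on an empty site. In rabbits given this vaccine, AMC011 maps miss some responses on the gp41 subunit, and AMC009 brings them out in a sizable minority of animals. If I were listing each rabbit's repertoire, or saying that a site was never targeted, I would need both trimers.

The request is only for the dominant responses to the vaccine. Those are the ones that stand out on the vaccine trimer itself. A response that fails to show there, for whatever reason, would not make my list. Adding AMC009 would double the Fab and microscope time to answer a different question.

Five rabbits at two bleeds gives ten complexes. Each takes 15 µg of AMC011 and 1 mg of Fab, incubated overnight and cleaned up by size-exclusion chromatography. I will process them all alike and describe the most prominent binding sites at each bleed. I am requesting 150 µg of AMC011 and 1 mg of Fab per sample, and going ahead with that trimer alone.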